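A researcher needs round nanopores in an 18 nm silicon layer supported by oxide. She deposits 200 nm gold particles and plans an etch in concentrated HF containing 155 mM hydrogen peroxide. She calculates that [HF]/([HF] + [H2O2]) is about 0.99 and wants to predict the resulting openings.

**What would a quick prediction get wrong?** It would promise straight pores because the ratio exceeds 0.7. That guideline describes bulk silicon. Here, gold can migrate sideways, leaving slits below 10 nm wide and sometimes micrometers long.

**What should she change?** She should reduce peroxide to about 20 mM, keeping HF near 19 M, and etch for a minute with full precautions against this potentially lethal acid.

**How can she confirm roundness?** Evidence for this setting is limited, so she should examine SEM fields several micrometers wide, halving the peroxide if slits remain.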